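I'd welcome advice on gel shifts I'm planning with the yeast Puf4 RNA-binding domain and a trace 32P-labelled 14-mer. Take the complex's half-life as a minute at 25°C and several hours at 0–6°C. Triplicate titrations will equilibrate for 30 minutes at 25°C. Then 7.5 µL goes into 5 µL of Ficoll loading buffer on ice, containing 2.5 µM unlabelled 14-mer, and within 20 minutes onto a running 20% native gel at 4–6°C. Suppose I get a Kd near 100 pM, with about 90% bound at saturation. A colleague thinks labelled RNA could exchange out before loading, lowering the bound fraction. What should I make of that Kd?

The unlabelled 14-mer ends up at 1 µM, so any labelled RNA that dissociates is effectively lost from the complex. Your colleague's mechanism is real, and its size depends on the off-rate during the wait.

On ice, that rate is slow. Taking three hours as the half-life, a full 20 minutes loses roughly 7% of the complex, and six hours gives roughly 4%. A 12.5 µL sample mixed in a prechilled tube cools within seconds, so the transfer should add little. Reaching 90% bound at saturation fits this, since it leaves room for only about 10% loss from all causes combined.

Dissociation under chase is also first order, so it removes the same proportion of complex at every protein concentration. That lowers the plateau without moving the midpoint. Differences in waiting time between lanes could add a few percent of scatter at most. The chase is useful, too, because it stops free labelled RNA from binding after cooling, when the affinity is tighter. Your 30-minute incubation spans about 30 half-lives at 25°C, ample time to reach equilibrium.

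With the label at trace levels, well below the Kd, I would accept about 100 pM as the Kd at 25°C in your binding buffer. Fit the plateau as a free parameter, report the uncertainty across the triplicates, and keep the loading procedure as planned.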